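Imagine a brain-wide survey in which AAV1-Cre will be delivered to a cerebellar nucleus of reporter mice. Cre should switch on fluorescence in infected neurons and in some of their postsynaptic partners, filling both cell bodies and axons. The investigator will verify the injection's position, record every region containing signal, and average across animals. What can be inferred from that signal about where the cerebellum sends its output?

Calling every fluorescent region a cerebellar target could credit the cerebellum with parabrachial projections. With AAV1-eGFP-Cre in Ai14 mice, some parabrachial neurons tend to be infected directly despite a contained spot, and other preparations warrant checking.

Assume, for simplicity, that two sources add, giving S = C + P, where S is regional signal, C originates in the cerebellum, and P originates in directly infected parabrachial cells.

Because minimal Cre triggers the reporter, a clean spot does not imply P = 0. Because leakage can repeat, averaging does not remove P. Thus, in parabrachial targets such as reuniens and amygdala, S > 0 cannot establish C > 0.

To assess P, inspect the complete ipsilateral parabrachial nucleus and its outputs. Cerebellar input can also activate its reporter, so co-inject a differently colored, Cre-independent, non-transsynaptic marker. Marked somata point to leakage or retrograde uptake, although a blank result permits trace infection.

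Establishing C takes outside evidence. Accept targets already established by conventional tracing, and withhold judgment on unexpected ones until each connection is independently confirmed, for instance retrogradely.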